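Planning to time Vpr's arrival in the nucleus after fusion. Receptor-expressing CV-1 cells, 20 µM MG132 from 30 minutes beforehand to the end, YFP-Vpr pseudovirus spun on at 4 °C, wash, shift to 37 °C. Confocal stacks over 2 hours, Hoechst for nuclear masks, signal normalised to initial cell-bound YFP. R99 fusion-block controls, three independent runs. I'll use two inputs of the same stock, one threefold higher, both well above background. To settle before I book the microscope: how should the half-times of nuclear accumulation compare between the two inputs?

Each particle binds, enters an endosome, fuses and releases YFP-Vpr largely independently. Tripling the input should therefore triple the amount delivered without changing the distribution of delays, and normalising to initial cell-bound YFP removes that scale factor.

Saturation could break this proportionality if the higher input exhausted receptors or nuclear import capacity. Ordinary imaging inputs are unlikely to do so in receptor-expressing cells. Even hundreds of particles, each carrying roughly hundreds of Vpr molecules, supply little protein relative to normal nuclear traffic.

MG132 could alter trafficking or preserve Vpr that would otherwise disappear, shifting the absolute half-time. However, both inputs receive the same concentration for the same time. To separate their curves, the drug would have to make a step dependent on particle load, and there is little reason to expect that during this short exposure.

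The half-times should be approximately equal. The higher input should give about threefold more raw nuclear signal, while the normalised curves should overlap and R99 controls should stay near baseline. Measure each half-time from the temperature shift to half of that curve's own plateau. It will include uptake and fusion as well as release and import, and will describe MG132-treated cells.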